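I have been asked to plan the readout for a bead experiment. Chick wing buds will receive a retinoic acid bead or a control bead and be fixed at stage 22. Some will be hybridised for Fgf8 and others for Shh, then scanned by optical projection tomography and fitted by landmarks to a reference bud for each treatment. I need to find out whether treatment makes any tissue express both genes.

My first instinct is to develop NBT/BCIP until it is dark and count shared voxels. But dark Fgf8 signal maps beyond the apical ridge into mesenchyme, so even my controls could show false overlap with Shh. Possibly the stain hides landmarks that guide the fit.

I'll detect Fgf8 with peroxidase-linked anti-DIG and Alexa Fluor 568 tyramide, fixing without glutaraldehyde. That reduces the spread, but warped scans still can't reliably separate touching layers. I'll therefore hybridise sections from both groups, and claim coexpression only where they put both genes in the same part of one layer.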